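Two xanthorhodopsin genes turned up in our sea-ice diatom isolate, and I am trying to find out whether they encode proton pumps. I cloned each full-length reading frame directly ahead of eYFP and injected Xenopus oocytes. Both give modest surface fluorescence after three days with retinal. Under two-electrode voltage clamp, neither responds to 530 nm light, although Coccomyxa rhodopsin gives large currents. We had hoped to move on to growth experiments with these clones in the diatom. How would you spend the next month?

Reclone each gene in two forms, one with no tag and one with a targeting leader plus the Kir2.1 trafficking signal between rhodopsin and eYFP. Direct attachment of eYFP can wipe out a xanthorhodopsin's current while leaving it visible at the surface, and epitope tags can do likewise. You need both forms because an untagged algal pump may be delivered so poorly that it yields a few nanoamperes or nothing. For now, neither gene counts as a negative.

Spend the first two weeks cloning. Preserve the native C terminus in the untagged form. For the other, cut off any predicted N-terminal targeting peptide and assemble the parts in this order: residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the opening ten residues of Coccomyxa rhodopsin, the trimmed xanthorhodopsin, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. Experience with this arrangement is mostly limited to one diatom protein, so keep your original fusions for comparison.

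In week three, inject all versions and your Coccomyxa control into sibling oocytes at about 30 ng of cRNA each. Hold them for two to three days at 16°C with 1 µM all-trans-retinal, image them, and measure photocurrents from −120 to +30 mV. Activity regained through tag removal alone implicates eYFP. A leader that improves both rim brightness and current suggests a delivery bottleneck.

In week four, characterize whatever works. Substitute N-methyl-D-glucamine for sodium and aspartate for chloride, neither of which should stop a proton pump. Then vary bath pH from about 5.6 to 8.8. Look for consistently outward current that falls at low pH and negative voltage. Reversal would suggest a channel, so inspect the clone's conserved helix III arginine. If all versions remain silent, use this week to set up an independent transport assay on untagged protein.

For the growth experiments, use untagged genes unless you have shown that the exact tagged version pumps.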